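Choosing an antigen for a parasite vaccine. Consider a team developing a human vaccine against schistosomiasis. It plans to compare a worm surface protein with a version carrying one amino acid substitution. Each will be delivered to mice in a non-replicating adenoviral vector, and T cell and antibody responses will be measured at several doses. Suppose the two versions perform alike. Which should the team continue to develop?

Both remain candidates. In mice, an antigen variant that shows no advantage in adenovirus can induce stronger T cell and antibody responses as mRNA, and stronger antibody responses as adjuvanted protein. This behaviour is established for a point mutant of the HERV-K envelope, and a tie between worm antigens should be regarded as unsettled.

Agreement across doses is less persuasive than it looks. At low multiplicity, diluting a non-replicating vector mainly changes how many cells are transduced. Each cell possibly still makes enough antigen to render the substitution irrelevant. Other candidate explanations are the vector's own innate stimulation, a dose ceiling and the absence of a boost. Changing format is useful under all four.

Begin by diluting the vectors until the wild-type response clearly declines. Constructs that separate at this dose can be ranked there.

For those that remain tied, allocate about ten mice per construct to an intramuscular mRNA prime and boost. Each dose contains 1.5 µg in lipid nanoparticles, in 100 µL split between the hind legs. Measure antibodies by ELISA, and IFN-γ/TNF-α double-positive splenic T cells after 5 hours of peptide stimulation. Expect weaker responses than the vectors give, and make every comparison within a format. A laboratory with purified antigen can instead inject 5 µg subcutaneously in 100 µL of 1:1 AddaVax:PBS, then test serum at 1:50 on cells expressing the wild-type protein. An advantage in either format does not establish that the adenoviral vaccine is improved.

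A vaccine for people also calls for a comparison in human cells, where vectors that tie in mice can differ in surface antigen and gene expression. Transduce donor-matched monocyte-derived dendritic cells, starting at a multiplicity of infection of 50 and including empty vector. Measure surface antigen and viability at 48 hours. These readings describe how the constructs behave, rather than an immune response.

The team should therefore retain the substituted antigen and schedule its mRNA comparison with wild type before choosing between them.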